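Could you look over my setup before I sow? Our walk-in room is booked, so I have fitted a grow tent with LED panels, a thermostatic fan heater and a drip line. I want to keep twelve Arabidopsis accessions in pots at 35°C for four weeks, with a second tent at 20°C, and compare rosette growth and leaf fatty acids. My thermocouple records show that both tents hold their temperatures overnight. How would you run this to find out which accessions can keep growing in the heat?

Add a humidifier to the hot tent and hold it at 80% relative humidity or higher for all four weeks. Heating room air lowers its relative humidity, and seedlings may then lose water faster than their roots deliver it, even with the drip running. Accessions capable of growing at 35°C could stall or die, and you would wrongly call them intolerant.

Start by placing a humidity logger at rosette height with the lamps, heater and fans running. Recheck the temperature once the humidifier is on, since mist can cool the tent.

Next, calculate the air's drying power, or vapor pressure deficit, in kPa:

VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100).

Here T is in °C and RH is in percent. At 35°C and 80%, you get about 1.1 kPa. Match that in the 20°C tent with a little over 50% humidity.

Establish all seedlings for seven days at 17°C, then divide them between the tents. Continuous light at 120–150 µmol m⁻² s⁻¹ is suitable. Keep the humidifier filled over weekends, and record whether new leaves keep appearing. If an accession stops, compare it at two humidities at 35°C before scoring it as sensitive.

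Collect expanded leaves after 25–30 days, since early samples understate lipid acclimation. Run their fatty acid methyl esters by gas chromatography and calculate the double bond index as Σ(mol% × number of double bonds)/100. Your reference wild type should have much less 18:3 and 16:3 in the heat. Save seed from the cool tent, because the hot plants will probably be sterile.

The 80% figure rests on one laboratory's experience, and water stress is the inferred explanation. Try a pilot tray first, and report the logged humidity with your rankings.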